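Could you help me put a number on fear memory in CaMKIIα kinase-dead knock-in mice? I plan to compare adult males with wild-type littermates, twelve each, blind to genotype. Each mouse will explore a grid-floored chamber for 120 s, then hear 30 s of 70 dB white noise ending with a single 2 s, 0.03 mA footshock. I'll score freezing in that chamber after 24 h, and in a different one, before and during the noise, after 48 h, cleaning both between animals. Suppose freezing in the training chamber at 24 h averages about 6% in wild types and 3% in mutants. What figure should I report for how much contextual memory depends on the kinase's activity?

Let's follow the memory from the shock to the score. We start with 0.03 mA, roughly a tenth of even a mild conditioning shock and around or below the level at which mice flinch. Any current shunted through urine on the grid leaves less for the feet. The 120 s of exploration lets a mouse learn the chamber, but it then has almost nothing aversive to attach to it. With little fear stored, little can be retrieved at 24 h, and our scoring picks up ordinary pauses. Both 6% and 3% look like unconditioned immobility, whereas trained wild types typically freeze for tens of percent of the time.

Could the mutants simply feel the shock less? That would need wild types to have found it aversive and learned from it, and their 6% gives no sign of that. The stimulus is probably failing both groups.

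So we have no figure for kinase dependence, and the tempting 50% would be a ratio of two baselines. We should check whether 0.03 is a typo for 0.3 mA, measure the current at the grid, and pilot about 0.3–0.7 mA in naive mice. Once wild types freeze well above pre-shock or no-shock levels, and both genotypes react similarly to the shock, we can compare their freezing above baseline.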